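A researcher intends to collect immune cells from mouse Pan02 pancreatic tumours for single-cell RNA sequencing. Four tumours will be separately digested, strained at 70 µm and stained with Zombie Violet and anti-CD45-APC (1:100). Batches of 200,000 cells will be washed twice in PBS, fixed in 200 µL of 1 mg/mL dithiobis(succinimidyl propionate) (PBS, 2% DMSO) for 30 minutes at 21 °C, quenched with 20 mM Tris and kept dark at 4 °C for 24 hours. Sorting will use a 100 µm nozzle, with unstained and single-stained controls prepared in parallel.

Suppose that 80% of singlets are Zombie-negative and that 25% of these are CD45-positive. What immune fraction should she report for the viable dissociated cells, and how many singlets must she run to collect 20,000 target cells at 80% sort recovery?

The immune fraction of viable cells uses Zombie-negative singlets as its denominator, and 25% of those are CD45-positive. The sorting calculation instead needs the frequency among all singlets, which is 0.80 × 0.25 = 0.20.

It is reasonable to ask whether fixation and a day of storage could shift these gates. Zombie Violet binds covalently, and free dye is washed away before fixation, so it records which cells had damaged membranes at the time of staining. Cells that become permeable afterwards do not turn positive. The CD45 antibody is also bound before crosslinking, so the fixative cannot block its access, and APC should remain readily detectable after mild fixation and 24 hours in the cold and dark. The parallel controls account for modest changes in background or brightness. The gates can therefore be read at face value.

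At 80% recovery, collecting 20,000 cells requires 20,000 ÷ 0.80 = 25,000 target cells to pass through the sorter. Since targets make up 20% of singlets, this takes 25,000 ÷ 0.20 = 125,000 singlets. One batch of 200,000 cells is enough if at least 62.5% reach the sorter as singlets.

She should report that **25% of viable dissociated cells are immune cells** and run **about 125,000 singlets** for each collection of 20,000.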